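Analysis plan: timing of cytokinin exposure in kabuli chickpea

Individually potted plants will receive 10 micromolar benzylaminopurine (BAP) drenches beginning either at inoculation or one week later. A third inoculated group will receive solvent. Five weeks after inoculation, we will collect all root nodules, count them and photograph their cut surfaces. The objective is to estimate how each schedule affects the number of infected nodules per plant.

The primary outcome will be determined histologically. Photographs will not decide infection, because mature BAP-induced pseudonodules can be pink without rhizobia and would bias treated counts upwards. Peripheral vasculature can also occur in both structures.

Within each plant, we will randomly sample structures irrespective of colour, cut central 100 micrometre sections in 3% agarose and apply 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents will define infection. Structures showing only smaller, internally unstained cells across several sections will be classed as uninfected. Decayed specimens will be reported as unscorable.

Each plant's outcome will equal its total count multiplied by its own sampled infected fraction. We will compare these estimates between groups without transferring fractions.

Staining will be calibrated on inoculated solvent plants and on additional uninoculated plants following each BAP schedule. Uninoculated solvent pots will monitor contamination, which pinkness alone does not indicate. Because the evidence is qualitative and misclassification rates are unknown, we will tabulate colour against section scores. Conclusions will concern infection only, without implying fixation.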